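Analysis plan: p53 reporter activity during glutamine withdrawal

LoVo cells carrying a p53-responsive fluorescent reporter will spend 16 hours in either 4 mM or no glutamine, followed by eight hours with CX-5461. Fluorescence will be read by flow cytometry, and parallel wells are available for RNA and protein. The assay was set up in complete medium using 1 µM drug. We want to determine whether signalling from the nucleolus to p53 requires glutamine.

The usual analysis compares reporter induction between media at the established dose, but this assumes that the dose stresses both cultures. In glutamine-deprived cells, 1 µM can leave pre-rRNA at vehicle levels. p53 then stays low despite ongoing synthesis of the MDM2 inhibitors uL5 and uL18, which mimics a signalling defect.

We will therefore first test 0, 1, 3 and 10 µM in each medium, since roughly 10 µM can recover both responses. That figure comes from limited work in colorectal cultures and needs confirming here. Parallel wells will supply p53 blots and RT-qPCR of the pre-rRNA 5′ external transcribed spacer. Every value will be divided by its own medium's vehicle value.

The reporter comparison will use each medium's lowest dose that both depletes pre-rRNA and raises p53. Doses changing neither will be classed as probably ineffective. Only depletion without p53 induction will prompt downstream investigation.

Because CX-5461 also targets topoisomerase II, we will check γH2AX, uL5/uL18 knockdown and separately titrated BMH-21 before attributing any recovered signal to nucleolar stress.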